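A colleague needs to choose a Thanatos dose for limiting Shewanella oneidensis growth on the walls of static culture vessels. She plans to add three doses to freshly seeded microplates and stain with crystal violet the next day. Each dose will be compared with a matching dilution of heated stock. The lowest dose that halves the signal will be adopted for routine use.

A quick reading of this screen could approve a dose that leaves the walls as fouled as ever, or worse. Heated stock may build up biofilm itself, making the live treatment look good by comparison. Live Thanatos added at inoculation can also raise wild-type biomass by roughly half, and a raised control could mask that. Because the response to heated stock differs from lab to lab, she should measure it with her own batch.

Her real alternative to dosing is leaving the vessels untreated, so the plate needs wells given the same volume of plain medium. She should keep the heated dilutions, verified as plaque-free, as separate treatments. In each of three independent experiments, she should subtract blanks and divide every live and heated mean by the plain-medium mean, reporting both sets of ratios.

Where heated over plain stays near one, her original comparison holds. Elsewhere, she should record both comparisons and let plain medium govern the choice. She should adopt the lowest dose whose live-over-plain ratio is consistently 0.5 or less, and drop dosing at inoculation if none qualifies.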